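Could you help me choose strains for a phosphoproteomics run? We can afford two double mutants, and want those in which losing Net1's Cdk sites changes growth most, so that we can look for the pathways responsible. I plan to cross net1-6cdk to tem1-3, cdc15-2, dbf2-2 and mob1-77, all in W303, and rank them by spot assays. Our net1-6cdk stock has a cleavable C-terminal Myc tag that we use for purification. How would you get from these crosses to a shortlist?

Make the ranking with an untagged allele. In W303, untagged net1-6cdk suppresses all four of your mutants. A TEV-9Myc version worsens cdc15-2 and dbf2-2, although that is only briefly reported. The tag could be the cause, alone or with the substitutions, or there could be a hidden strain difference. Using your stock alone, you might spend the budget explaining an effect that doesn't belong to the phosphosites.

1. Transfer only the substitutions to native NET1 in your W303 background. Delitto perfetto does this without a scar. Confirm the allele by sequencing.

2. Check that it blocks early anaphase Cdc14 release. In synchronized cells at 25°C, spindles should begin elongating before Cdc14 leaves the nucleolus, with release about 10–12 minutes later than in wild type. Tagged versions also block release, so passing this check won't qualify your old stock.

3. Deal with the dominant mob1-77 suppressor that W303 carries. It can enter from either parent and look like rescue by your allele. Backcrossing the non-suppressing allele into your strains at least five times is a workable way to remove it.

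4. Cross both net1 versions to each of the four mutants. Grow cultures at 23°C and spot tenfold dilutions, with tagged doubles, untagged doubles and singles on the same plates. Cover temperatures that would reveal either enhancement or suppression.

5. Include slk19Δ or spo12Δ with cdc15-2 or dbf2-2 to show that your plates detect enhancement. They are controls only and can't replace the phosphosite allele.

6. Compare the versions. Where they agree, the tag isn't deciding the interaction. Where they differ, add a tagged wild type and independent isolates to separate the possible causes.

Rank each untagged double by its change in growth relative to the corresponding heat-sensitive single mutant. Send the top two untagged strains for phosphoproteomics.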